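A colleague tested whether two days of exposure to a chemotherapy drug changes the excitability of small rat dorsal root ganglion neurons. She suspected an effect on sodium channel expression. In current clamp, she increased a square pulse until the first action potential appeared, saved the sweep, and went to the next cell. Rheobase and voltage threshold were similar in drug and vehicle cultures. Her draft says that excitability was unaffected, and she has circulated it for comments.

The recordings show that treated cells can still start a spike when pushed abruptly. Neurons with reduced sodium current can often do that, probably because the pulse reaches threshold before many channels inactivate. Firing during slow or sustained input is a harder test, and the draft's claim needs it. I would repeat the experiment as follows.

Record within an hour of removing the drug. Note resting potential and input resistance, and hold each neuron at −60 mV. Inject 1 s current ramps, increasing the peak in 10 pA increments until the cell fires reliably or the peak reaches 1 nA. Leave the duration alone, since changing it alters the slope. Pilot this in vehicle cells to make sure that most fire below the ceiling.

In the same neuron, find step rheobase using 1 s pulses spaced 10 pA apart. Then count spikes at one, two, three and four times that value. The groups may separate only at the top of this range. Classify each cell as a single, repetitive or delayed spiker, with delayed meaning a latency of at least 100 ms at rheobase. Measure the first spike's half-width and fall time too.

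The main outcomes should be ramp rheobase and the proportion of cells firing to ramps, with proportions compared by Fisher's exact test. Above all, retain the neurons that never fire to a ramp. Provided they still spike to a step, the recording worked, and they belong in the analysis as censored at 1 nA. Excluding them would remove the least excitable cells. Afterward, repeat the rheobase comparison among responders alone.

If a difference appears, test for reversal after 24 hours in normal medium, alongside controls of equal culture age. This drug may truly do nothing, and attributing any change to sodium channels would need voltage clamp evidence.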